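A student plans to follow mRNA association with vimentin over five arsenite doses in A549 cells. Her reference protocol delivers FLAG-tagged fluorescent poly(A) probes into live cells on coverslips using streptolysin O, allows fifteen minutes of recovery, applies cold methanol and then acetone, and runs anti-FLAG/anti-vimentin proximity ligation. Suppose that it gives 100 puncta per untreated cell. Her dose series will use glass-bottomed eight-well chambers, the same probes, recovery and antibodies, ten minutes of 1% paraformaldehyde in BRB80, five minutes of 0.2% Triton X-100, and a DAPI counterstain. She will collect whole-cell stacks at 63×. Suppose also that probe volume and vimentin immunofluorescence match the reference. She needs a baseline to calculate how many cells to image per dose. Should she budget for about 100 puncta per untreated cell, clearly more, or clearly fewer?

The probes enter live cells and recover identically in both protocols, so delivery should not shift the baseline. Chamber format matters little if reagents cover the cells, and DAPI is added after the signal forms. Whole-cell stacks would raise the count only if the reference used single planes, which is not stated. Matching probe volume and vimentin staining also argue against major RNA loss or gross masking of vimentin.

Those matches show that both partners are present, however, whereas ligation requires accessible epitopes within a few tens of nanometres. Carrying over the figure of 100 assumes that the two fixations preserve that spacing equally, and neither fluorescence measurement can resolve it.

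Methanol and acetone dehydrate the cell, precipitate its proteins and flatten the cytoplasm. This can deposit messenger ribonucleoproteins onto the insoluble vimentin network, creating close pairs from molecules that were merely nearby. Mild paraformaldehyde keeps the cell hydrated and better preserves their separation. Crosslinking may also reduce access to the lysine-containing FLAG tag without dimming the probe's fluorophore. Both effects would lower the count. The opposing possibility is that crosslinking retains RNA that solvents wash away, but the equal probe volumes largely remove that advantage.

A dose series could therefore look technically sound yet be underpowered because its baseline came from a different fixation. Untreated cells fixed both ways would expose the difference before any arsenite was used.

She should budget for clearly fewer than 100 puncta per cell. Confidence in that direction is moderate, since it is inferred from the chemistry, and the size of the drop cannot be predicted reliably. Before fixing the cell numbers, she should run that side-by-side comparison, keeping the solvent arm on coverslips because acetone attacks many chamber plastics, and use the mean and variance from the paraformaldehyde wells in her calculation.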